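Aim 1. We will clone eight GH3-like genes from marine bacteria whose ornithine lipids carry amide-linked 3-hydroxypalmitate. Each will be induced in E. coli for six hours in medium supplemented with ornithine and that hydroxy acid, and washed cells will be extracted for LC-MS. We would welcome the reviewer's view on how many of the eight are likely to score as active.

Possibly none, even if several work. The design assumes that what is added outside a cell reaches an enzyme inside it unchanged. Metabolism often gets there first, and the assay then reports on delivery instead of catalysis.

Here, E. coli converts incoming fatty acids to acyl-CoA, whereas these candidates are expected to use the free acid. A shortage of it is the plausible, though unproven, reason why an active GH3-like enzyme can leave no detectable product in cells. The aim therefore risks rejecting true positives.

I recommend screening all eight first in crude lysate. Each 200 µL reaction should contain 100 µL of extract, Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, ornithine, and fatty acid sonicated with Triton X-100, and should run for 30–60 minutes at 30°C. Please also give every candidate palmitate in a separate tube. The 3-hydroxy acid can produce a far weaker signal, although that preference is known from only one enzyme. Count a hit when the product is absent with empty vector and falls sharply without ATP, magnesium or fatty acid.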